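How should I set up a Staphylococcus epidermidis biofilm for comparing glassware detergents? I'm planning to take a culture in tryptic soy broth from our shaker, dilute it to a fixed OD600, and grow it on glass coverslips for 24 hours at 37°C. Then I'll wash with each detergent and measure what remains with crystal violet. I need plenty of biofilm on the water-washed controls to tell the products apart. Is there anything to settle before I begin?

Settle how you grow the starter. A fixed OD matches turbidity, but it does not ensure that two cultures will make equal amounts of biofilm. In Acinetobacter baumannii, a starter left unshaken gives much more 24-hour biofilm on glass than a shaken one at the same OD. That is not established for your species, so run this check before testing detergents.

1. Split one culture into two identical vessels with equal volumes of your broth. Incubate both for 24 hours at 37°C, shaking one and leaving the other still.
2. Mix both in the same way just before sampling, and measure OD600.
3. Dilute each directly to OD600 0.05 in your assay medium. The starter volume is 0.05 times the final volume, divided by the measured OD600. For 20 mL from a starter at OD600 1.0, use 1 mL of starter and 19 mL of medium.
4. Stand 18 × 18 mm coverslips vertically in a 12-well plate with 3 mL per well. Include coverslips in sterile medium as blanks, and incubate for 24 hours at 37°C.
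5. Dry the coverslips, stain with 0.04% crystal violet for 20 minutes, and wash several times with distilled water.
6. Release the dye in a fixed volume of 33% acetic acid, read at 600 nm, and subtract the blank.
7. Do the whole comparison on three separate days.

If the still starter is consistently higher, adopt it. Otherwise, take whichever starter is more reproducible. If you have no time for the check, a still starter is the first thing to try.

Once you have chosen, hold the starter's medium, vessel, volume, age and mixing constant. Grow the coverslips for every detergent and for the water controls from that one starter condition, and calculate removal against the controls from the same run.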